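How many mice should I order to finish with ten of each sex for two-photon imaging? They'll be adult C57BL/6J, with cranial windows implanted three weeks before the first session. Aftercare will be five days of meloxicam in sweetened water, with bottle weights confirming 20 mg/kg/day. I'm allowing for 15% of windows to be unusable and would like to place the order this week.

Change the aftercare before fixing the number, because it can cause losses of its own. In unoperated mice, that course inflames the stomach and small intestine of both sexes. Even with fluids, around one female in four loses 10–20% of her weight, and about one in ten reaches a humane endpoint. The rates after craniotomy may differ. Levels also fall under the estimated therapeutic range before lights-off, so extra mice wouldn't solve the problem. Nor should you switch to repeated meloxicam injections, which can be fatal at 10–20 mg/kg.

Arrange a small carprofen-water pilot with your veterinarian. Exposure is more even, although superior pain control is still an open question. Record weights daily and, from day two, measure plasma in a few of each sex as the dark and light phases end. Revise if evening levels are low or weight falls markedly. Score pain, keep rescue analgesia ready and check gut histology.

Window failures alone require 10/0.85, rounded up to 12 per sex. Order only the pilot animals this week, then adjust that figure for other losses once the regimen passes.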